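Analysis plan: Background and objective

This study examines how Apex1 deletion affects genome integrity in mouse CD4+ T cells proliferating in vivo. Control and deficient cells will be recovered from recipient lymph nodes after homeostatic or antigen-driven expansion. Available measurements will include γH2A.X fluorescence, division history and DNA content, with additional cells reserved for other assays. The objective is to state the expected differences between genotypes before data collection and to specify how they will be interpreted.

**Hypothesis.** We predict higher γH2A.X in wild-type cells than in knockouts, although knockouts should have more abasic sites, more apoptosis and fewer divisions. We will interpret the stain as ongoing replication and repair signaling. Treating it as a lesion count would mislead, because normal proliferation produces strong staining and Apex1 itself creates strand breaks during repair. Its absence leaves lesions uncut and few cells cycling vigorously.

**Reference samples.** Naive and activated wild-type cells will define the healthy range.

**Primary endpoint.** Congenically marked, division-dye-labeled populations will be co-transferred in equal numbers and collected on days five to nine. Each recipient will contribute one ratio of knockout to wild-type intensity. We expect values under one.

**Adjustment for cycling.** We will recompute the ratio within matched division and DNA-content strata. A return to one will suggest that reduced cycling accounts for the difference. A continuing deficit will lend support to reduced repair signaling.

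**Lesion burden.** Cells sorted by genotype and division on days four to five will undergo an aldehyde-reactive probe assay. The largest knockout excess is anticipated after three or more divisions.

**Apoptosis.** Cleaved caspase-3 and annexin V will be scored around day five. Weak γH2A.X accompanied by elevated lesions and apoptosis will be classified as repair failure.

**Causality.** Re-expressed full-length or redox-dead Apex1 should restore expansion and remove lesions. Endonuclease-dead Apex1 should do neither.

**Limitations.** Supporting evidence is narrow and results across laboratories are inconsistent. The analyst will therefore verify the direction in a pilot and use two-sided tests. These analyses may not fully distinguish lost incision from reduced cycling or selective death. Any spleen data will be exploratory, and conclusions will not be extended to other lineages, drug-induced damage or later repair defects, where persistent breaks can increase staining.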